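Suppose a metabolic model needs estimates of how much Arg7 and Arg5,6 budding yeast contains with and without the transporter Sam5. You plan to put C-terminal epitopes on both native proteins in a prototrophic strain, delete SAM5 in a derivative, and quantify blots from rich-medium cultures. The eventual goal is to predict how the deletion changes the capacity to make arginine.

Start with what the comparison contains:

Measured difference = deletion effect + tagging effect in the mutant − tagging effect in the parent.

Isolating the deletion effect requires the tagging terms to vanish or cancel. Single-tag controls cannot show that they vanish: in at least one background, Arg2 and Arg5,6 tags each permit normal plate growth but jointly cause arginine auxotrophy. Nor can you assume that they cancel. With SAM5 deleted, that pair grows unsupplemented, while your pair, Arg7 and Arg5,6, requires arginine despite each tag being tolerated. Rich medium hides both defects.

An informative test must therefore combine the tags, withhold arginine and cover each genotype. Wash two independent, verified double-tagged isolates and their untagged and two single-tagged counterparts. Spot 3 μL of tenfold dilutions from OD600 0.5 on minimal plates with and without 1 mM arginine. Accept the pair only if both isolates match the controls.

Your abundance estimates do not require a shared strain, however. Obtain them from separate single-tagged strains, and measure arginine flux in those strains before fitting the model.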